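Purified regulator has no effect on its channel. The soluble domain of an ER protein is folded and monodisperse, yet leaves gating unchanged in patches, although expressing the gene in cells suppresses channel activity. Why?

My best bet is that you removed the part that does the work. The transmembrane segment of an ER regulator may contact the channel directly, or hold the soluble domain beside it at a local concentration that bath application cannot match. Being folded and monodisperse says nothing about either role, and a relative that works without its anchor is no guarantee for yours.

The possibilities, likeliest first, are these:

1. The anchor or adjacent linker is needed. Purify the full-length protein in a mild detergent such as DDM and reconstitute it with the channel, using detergent-matched controls. Confirm its intact mass, since a terminal anchor can be clipped during production with no obvious shift on a gel. If the protein has another known activity on membranes, test that too, so that a negative patch is interpretable. If the channel is in the plasma membrane, the anchor may instead position the regulator at ER contact sites.
2. The regulator reduces channel number. ER retention or degradation would suppress cellular currents without changing gating. Compare surface and total channel by biotinylation and blotting.
3. The patch lacks a partner or modification. Try cell-attached recording followed by excision. If suppression fades, add back cytosol, MgATP or physiological calcium, and consider protein made in mammalian cells.
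4. The domain is not reaching its site. Check topology, since a cytosolic domain needs the cytosolic face and a luminal one the opposite side. Try 1 to 10 µM for several minutes across submaximal channel activation.

The quickest discriminating experiment is to express the full-length protein, your exact soluble construct, and that construct on an unrelated ER anchor. Confirm expression and localisation, then measure current and channel abundance together. Rescue by the unrelated anchor means tethering is enough, whereas activity only with the native anchor implicates that segment itself. If the soluble construct works in cells, look to missing partners, modifications or trafficking.

If full-length purification proves difficult, record from membranes of coexpressing cells, or tether the His-tagged domain to a bilayer containing 2 to 5% nickel-chelating lipid. Put the tag where the anchor was to preserve orientation, and omit EDTA and EGTA, which strip the nickel.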